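Lung cells grown in air cover themselves with liquid, far deeper in some lines than others. Nanoparticles landing on a deep layer are more diluted and have farther to go, which possibly makes the cells beneath seem slow at transport.

Similarly, brain regions with splayed fibres tend to be poorer in myelin. An MRI signal regressed on splay alone absorbs the myelin effect and can be assigned the wrong cause. Both comparisons need a background quantity recorded alongside the result.

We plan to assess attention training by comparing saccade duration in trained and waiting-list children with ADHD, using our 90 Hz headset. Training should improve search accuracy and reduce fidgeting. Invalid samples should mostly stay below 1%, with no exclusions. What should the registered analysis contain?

Our counterpart to liquid depth and myelin is tracking loss. Gaps probably cut saccades short, so calmer children could show longer ones, making better tracking look like changed eye control. Even small losses can matter when unequal. Register these steps:

1. Calculate each child's percent invalid samples, compare arms by rank-sum test, and confirm that they overlap.
2. Model duration on arm, age and sex.
3. Add the percentage as a continuous covariate, even if training itself changes it, because that pathway can be measurement error.
4. Report both estimates with confidence intervals, describing an effect that disappears as inseparable from tracking quality.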